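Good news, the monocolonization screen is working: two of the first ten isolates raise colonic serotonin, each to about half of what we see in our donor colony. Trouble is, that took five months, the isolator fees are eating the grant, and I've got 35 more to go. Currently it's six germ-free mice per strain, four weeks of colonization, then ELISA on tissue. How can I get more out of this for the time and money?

Screen the remaining strains in pools, and get them out of isolators if you can.

1. Test your two hits together first, alongside germ-free and donor-colonized controls. If the pair reaches donor levels, the other 35 may become optional.

2. In that run, compare two weeks with four. If the signal is already there at two, you halve your housing time.

3. Divide the 35 into seven pools of five, with four mice each if your existing variance supports detecting a half-sized effect. That is 28 mice plus controls instead of 210. Split only positive pools, and leave the known hits out so they don't mask new ones. At your current hit rate, several pools could be positive, so group relatives of the hits and other likely candidates, such as spore formers, together.

4. Ask about sealed positive-pressure cages, which let you run all pools at once with shared controls. Use at least two cages per pool.

5. Reserve six-mouse monocolonizations for confirming the finalists.

Check pool members by qPCR, since a strain that was outcompeted hasn't been tested, and always sample the same colonic segment at the same time of day.

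If sealed cages aren't available, antibiotic-treated mice are cheaper, though noisier. Culture supernatants on RIN14B cells can also help rank strains. Trust either shortcut only if it picks out your two hits from your eight negatives.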